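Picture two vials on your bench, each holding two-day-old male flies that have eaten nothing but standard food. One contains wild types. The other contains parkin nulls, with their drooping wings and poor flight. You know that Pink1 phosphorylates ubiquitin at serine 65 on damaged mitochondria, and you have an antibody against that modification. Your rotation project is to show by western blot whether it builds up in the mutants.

In these mutants, the mark sits mainly on wrecked, often enormous mitochondria in muscle. Isolation protocols were designed around healthy organelles, so a standard mitochondrial prep can cost you most of the effect. Do the damaged ones drop out with the debris, or break up and never pellet? We don't know, though you could trace the signal by blotting every fraction beside total lysate. Don't rely on ATP5A to track them, because they are short of it.

Instead, get detergent onto everything first. Put eight whole flies into 180 microlitres of cold RIPA with protease and phosphatase inhibitors. Bead-beat for ten seconds three times, keeping them cool, and wait ten minutes on ice. Spin at 21,000 × g for five minutes, then spin the supernatant for another ten. Load thirty micrograms, normalise to total protein, and run Pink1 nulls to expose spurious bands.

Prepared this way, your mutant lane should be dark. Your wild-type lane should be nearly clear, because its small amount lies beneath what a western can see.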